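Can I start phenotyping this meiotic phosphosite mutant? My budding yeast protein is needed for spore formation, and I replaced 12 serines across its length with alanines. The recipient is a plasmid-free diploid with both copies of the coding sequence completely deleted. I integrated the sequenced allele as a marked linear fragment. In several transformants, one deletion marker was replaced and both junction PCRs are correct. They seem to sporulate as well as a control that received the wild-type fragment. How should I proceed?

Proceed with the comparison, and treat these transformants as carrying the allele you built. Dispersed substitutions can disappear during integration if the other chromosome has an intact gene, because recombination or repair can copy wild-type sequence into the incoming allele while leaving the marker and junctions correct. In your diploid, both coding sequences are gone. Neither chromosome can supply the original serine codons, so that route to a falsely normal phenotype is closed, and there is no reason to rebuild the allele on a plasmid.

Your control is the right one, since it also has a single marked copy at the same locus. Sporulate the independent transformants alongside it, with the untransformed deletion strain as a negative control. Count asci at several times, because a delay can be invisible at the endpoint, and dissect tetrads to measure spore viability.

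If mutant and control still match, report that phosphorylation at these 12 serines is unnecessary for sporulation under your conditions. Other sites on the protein could still contribute.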